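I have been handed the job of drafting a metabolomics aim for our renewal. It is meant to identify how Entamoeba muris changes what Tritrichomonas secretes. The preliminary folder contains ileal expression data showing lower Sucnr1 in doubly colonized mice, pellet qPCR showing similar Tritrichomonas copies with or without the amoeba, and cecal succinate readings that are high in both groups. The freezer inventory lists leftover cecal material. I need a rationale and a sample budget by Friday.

My rationale assumes equal Tritrichomonas loads, and pellets cannot establish that. Shedding can hold steady while cecal burden drops, and cecal burden is what tuft transcripts track. High succinate does not reassure me, since it can persist through a weaker response, and ileal qPCR is too unreliable to help. I will first run ribosomal DNA qPCR on the cecal leftovers and plot each mouse's Sucnr1 against its copies. If both groups share a line, I will build the aim around competition, treating that association as provisional. A gap at matched burdens would make metabolomics worth budgeting.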